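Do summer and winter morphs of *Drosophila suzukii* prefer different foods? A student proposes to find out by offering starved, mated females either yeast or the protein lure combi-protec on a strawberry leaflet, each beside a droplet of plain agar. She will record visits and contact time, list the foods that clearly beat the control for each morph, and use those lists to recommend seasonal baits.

**1. What would a quick reading of her lists get wrong?**

It could suggest that summer morphs ignore both foods. Winter morphs strongly favor yeast over agar, whereas neither food clearly surpasses agar in summer morphs. Yet agar is a demanding comparison, attracting at least five times water's visits and over ten times its contact time in such cages. Failing to beat it clearly doesn't demonstrate indifference.

**2. How should she strengthen the design?**

For each morph, she needs about eight arenas per pairing: each food with agar, each food with topped-up water, and agar with topped-up water, all in equal volumes. She cannot simply subtract an agar baseline, because winter morphs, for example, seldom visit agar when food is beside it.

**3. Why does agar engage flies, and what should she decide?**

That remains unexplained. A faint flavor and the appeal of a lasting wet droplet are only guesses. She should keep replenished water if the blanks agree. If agar leads and changes her lists, she should report both versions and withhold any seasonal recommendation that rests on one blank.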